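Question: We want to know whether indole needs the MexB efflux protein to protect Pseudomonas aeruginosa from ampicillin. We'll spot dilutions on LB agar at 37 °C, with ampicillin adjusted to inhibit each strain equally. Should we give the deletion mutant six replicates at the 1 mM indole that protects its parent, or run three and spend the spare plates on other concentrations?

Best answer: Your first option judges two different strains at a setting chosen for one. Whichever candidate works best far from a shared setting gets underrated, however often you repeat the test. Neuroscientists meet this when comparing recorded and simulated activity patterns: keeping the busiest moments favours the recordings, while random sampling favours simple simulations.

Here 1 mM suits the parent, and efflux mutants can need less, though the evidence is qualitative. You could get six convincing negatives and wrongly declare MexB essential for protection.

Take the second option, because a mutation can move the protective dose without abolishing protection. Cross each strain's ampicillin dose, and an antibiotic-free control, with 0, 0.1, 0.25, 0.5 and 1 mM indole. Box each concentration separately, since the vapour protects too, and count at 24 hours. Reproducible protection at any dose means MexB isn't strictly required. If none appears, add 0.05 mM and, if tolerated, 2 mM.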